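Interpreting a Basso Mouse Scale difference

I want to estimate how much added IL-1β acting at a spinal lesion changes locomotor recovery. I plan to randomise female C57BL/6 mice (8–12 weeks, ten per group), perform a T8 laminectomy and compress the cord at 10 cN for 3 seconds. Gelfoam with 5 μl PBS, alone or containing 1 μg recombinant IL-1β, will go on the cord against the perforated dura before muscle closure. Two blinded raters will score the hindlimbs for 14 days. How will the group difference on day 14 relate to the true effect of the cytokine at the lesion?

The Basso Mouse Scale responds to ankle movement, weight support, stepping, coordination and trunk stability. By day 14 these mainly reflect surviving cord tissue, although a sick mouse can also score poorly by moving little. Surgery, sponge and fluid are matched between groups, leaving escaped cytokine as the main alternative source of a difference.

Some escape is likely, and 1 μg, roughly 50 μg/kg, could cause transient sickness. However, circulating IL-1β clears within minutes to hours, and a small sponge should release most of its load early. If the cytokine did nothing at the lesion, sickness would produce a dip over the first few days followed by convergence with controls. It would hardly suppress stepping two weeks later.

A subtler possibility is that early systemic inflammation permanently enlarges the injury by mobilising neutrophils. To dominate, this would have to outweigh direct exposure. The sponge holds 200 μg/ml against perforated dura, whereas the entire dose spread through the body would average roughly 50 ng/ml before any clearance. Even with limited penetration, the injured cord should receive far stronger and longer stimulation, so the systemic contribution is probably secondary.

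The day 14 difference should therefore be a reasonable estimate of the effect of this dose at the lesion, most likely appearing as lower scores with IL-1β through greater secondary damage. Differences in the first few days deserve more caution. A persistent gap after body weight and general activity have recovered would support the local reading, and the design can proceed as planned.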